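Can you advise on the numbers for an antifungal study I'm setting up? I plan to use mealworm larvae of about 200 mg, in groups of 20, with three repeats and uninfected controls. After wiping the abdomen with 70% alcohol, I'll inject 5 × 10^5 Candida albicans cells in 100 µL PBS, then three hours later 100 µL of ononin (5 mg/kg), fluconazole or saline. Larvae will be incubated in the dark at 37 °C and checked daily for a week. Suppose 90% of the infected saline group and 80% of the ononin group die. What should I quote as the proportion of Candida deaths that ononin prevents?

The tempting calculation is (90 − 80)/90, or about 11%, but that assumes the deaths in the saline group are caused by Candida. I need to check what else these larvae go through.

A 200 mg mealworm has a total volume of roughly 200 µL, of which only some tens of microlitres are haemolymph. Could the fluid itself kill it? An injection of 5 to 10 µL is generally tolerable, and a few deaths from it would barely alter the calculation. Here, though, each injection is 100 µL, or half the animal's mass, and the two together equal its whole body weight within three hours. A mealworm's stiff cuticle cannot accommodate that. I'd expect severe distension, internal injury and leakage, with many or most larvae dying whether infected or not. Leakage would also carry out unknown amounts of yeast and drug.

Would the controls rescue the estimate? Untouched larvae would hide the problem, while uninfected larvae given both injections would reveal it. If, for illustration, 70% of those died, the same results would suggest that ononin prevented half the excess deaths, and if 80% died, all of them. With background mortality that high and uncertain delivered doses, no correction would be trustworthy.

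I wouldn't quote 11%, or any proportion, from this protocol, because the deaths would probably reflect injection injury in large part. I'd first check whether 100 µL is a slip for 10 µL, then use about 5 µL per injection. That means Candida at 10^8 cells/mL and ononin at 0.2 mg/mL, which delivers 1 µg per larva. Confirm that uninfected larvae given both injections, including any drug solvent, show roughly 90% survival or better over a week at 37 °C, then re-establish the lethal inoculum and measure protection.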